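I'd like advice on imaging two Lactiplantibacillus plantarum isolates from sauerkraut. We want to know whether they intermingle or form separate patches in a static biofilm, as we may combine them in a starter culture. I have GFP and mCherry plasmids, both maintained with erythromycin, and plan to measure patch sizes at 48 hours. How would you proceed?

Most people would give each isolate a color and mix them straight away. But labeling could itself create patches. In Streptococcus mutans grown statically with sucrose, one isolate can make a lawn with a GFP construct and aggregates with an mCherry construct. Treat that as something to check for in your species.

Why it happens is not established. The mCherry protein is one candidate, alongside the plasmid, resistance marker, antibiotic and a mutation in the transformant. Your plan is the same whichever it is, because the check detects altered structure without identifying a cause.

Grow each labeled strain next to its unlabeled parent without antibiotic, in three independent cultures, and also grow the labeled strain with erythromycin. Verify fluorescence, then compare at least five brightfield sites per sample. Where a strain consistently departs from its parent, test the other reporter. If both fail, test a new transformant, vector or marker.

Mix only matching strains, 1:1, at the same total inoculum as their single-strain controls, and compare each with itself grown alone. If all four versions pass, repeat with the colors reversed.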